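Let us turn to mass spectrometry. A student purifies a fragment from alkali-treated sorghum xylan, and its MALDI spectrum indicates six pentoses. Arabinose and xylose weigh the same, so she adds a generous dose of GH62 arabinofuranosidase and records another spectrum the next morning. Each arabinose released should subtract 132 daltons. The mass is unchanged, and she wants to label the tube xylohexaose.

What else would give that spectrum? Think about a shorter backbone with arabinoses on consecutive xyloses. Each linkage suits GH62, yet each arabinose can protect its neighbour, even through a long incubation. Glucuronic acid next door can do likewise, though she would have noticed its mass. You must ask about neighbours whenever you predict a digest.

So have her set up three tubes, containing no enzyme, GH62 and GH51, and test both enzymes on an isolated arabinose as well. GH51 can cope with crowding. If it alone subtracts 264 daltons, she probably has two crowded arabinoses on four xyloses.

If neither enzyme changes the mass, the chain could be linear, or its arabinose could be capped. A GH3 xylosidase that removes xylose caps helps here, provided crowding does not block it. She should finish by matching the product to a linear standard chromatographically and locating the branches by NMR.

Be aware that this rests on few enzymes, and labs have had mixed results. Try yours on known clustered and isolated arabinoses first.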